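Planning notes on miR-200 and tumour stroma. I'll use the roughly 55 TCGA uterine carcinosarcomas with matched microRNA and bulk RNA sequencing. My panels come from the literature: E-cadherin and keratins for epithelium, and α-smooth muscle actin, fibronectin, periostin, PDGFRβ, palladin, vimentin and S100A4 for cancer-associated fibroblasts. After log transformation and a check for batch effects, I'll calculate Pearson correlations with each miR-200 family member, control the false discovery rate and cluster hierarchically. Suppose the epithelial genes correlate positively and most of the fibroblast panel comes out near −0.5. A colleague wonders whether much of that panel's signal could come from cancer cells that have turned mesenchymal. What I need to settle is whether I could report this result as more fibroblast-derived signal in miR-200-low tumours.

Bulk sequencing pools RNA from every cell, so a marker identifies fibroblasts only if the cancer cells express little of it. In carcinosarcoma, the sarcomatous component is itself malignant, usually derived from the carcinoma, and can make up most of a sample. These cells lose miR-200, releasing ZEB1 and ZEB2, and can express vimentin, fibronectin, smooth muscle actin and much of my panel. Varying sarcomatous content alone could therefore produce both sets of correlations, so my colleague is right. I could report higher mesenchymal gene expression in miR-200-low tumours, but I couldn't attribute it to fibroblasts. That would require staining sections for these markers alongside a tumour identifier, such as mutant-pattern p53.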